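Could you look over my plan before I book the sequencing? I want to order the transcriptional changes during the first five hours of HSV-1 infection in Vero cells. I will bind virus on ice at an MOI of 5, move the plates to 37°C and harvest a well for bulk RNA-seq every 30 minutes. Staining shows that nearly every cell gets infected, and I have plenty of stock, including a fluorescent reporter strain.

The most useful change is to run the infection at 39°C. Under your conditions, cells begin expression over roughly three hours, so each harvest mixes stages. Much of that variation apparently arises inside the nucleus, where tighter entry cannot help. The warmer temperature narrows onset while barely moving its median.

Also raise the MOI to about 20. Your dose already reaches almost every cell, but more virus brings the typical cell closer to the earliest starters.

Bind for an hour at 4°C, rocking every 15 minutes, and wash once with cold PBS. For small chambers, add one volume of ice-cold medium and immediately four volumes at 42°C. For larger wells, first confirm that a dummy reaches 39°C. Count time from this shift, keep the remaining wells warm during harvests, and collect matching 39°C mocks, because heat changes host transcription.

Before sequencing, image your reporter every ten minutes at both temperatures and compare the interquartile ranges of onset. Check a native viral gene too, since support rests mainly on a heat-responsive CMV reporter and is weaker for later stages.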